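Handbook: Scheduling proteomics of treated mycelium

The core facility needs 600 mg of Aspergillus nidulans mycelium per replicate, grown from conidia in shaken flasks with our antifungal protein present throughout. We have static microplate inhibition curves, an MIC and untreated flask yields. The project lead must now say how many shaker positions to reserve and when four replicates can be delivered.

1. Withhold the date until treated yield is measured. Even with richer broth and heavier inoculation, MIC/60 can yield nothing in shaken flasks, and MIC/130 about 5% of normal.
2. Pilot twofold doses from MIC/16 to MIC/1,000 under production conditions, alongside untreated flasks. Those fractions are thinly documented, so yours may differ.
3. Select a dose giving repeatable partial growth, because extra flasks cannot rescue zero yield.
4. Divide required mass by treated yield and round up to avoid a shortfall. If each flask gives 40 mg, reserve fifteen positions per treated replicate.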